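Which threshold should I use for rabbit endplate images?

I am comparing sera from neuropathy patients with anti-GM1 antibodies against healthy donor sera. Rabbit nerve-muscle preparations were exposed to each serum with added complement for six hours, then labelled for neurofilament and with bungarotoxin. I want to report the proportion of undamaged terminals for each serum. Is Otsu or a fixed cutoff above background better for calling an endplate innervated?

Neither tells you that a terminal is undamaged. This soon after exposure, neurofilament may be shattered but still bright enough to pass either threshold, making a harmful serum look harmless.

Pick at least 100 endplates per preparation by bungarotoxin. On coded stacks, sort their terminals into continuously branched, fragmented and absent. Report the continuously branched ones as a percentage of all three, treating both other classes as injured. The evidence is from mice and is slim, so first compare known injured rabbit tissue with untreated tissue to see whether fragments persist.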